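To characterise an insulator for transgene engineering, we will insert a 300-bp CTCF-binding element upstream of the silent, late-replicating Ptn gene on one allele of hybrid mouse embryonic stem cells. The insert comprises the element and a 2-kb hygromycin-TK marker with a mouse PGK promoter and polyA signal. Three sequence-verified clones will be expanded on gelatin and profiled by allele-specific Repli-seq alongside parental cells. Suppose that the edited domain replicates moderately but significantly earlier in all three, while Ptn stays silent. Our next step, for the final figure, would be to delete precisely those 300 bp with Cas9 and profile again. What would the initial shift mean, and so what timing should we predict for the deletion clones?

Your three clones would make a chance clonal change unlikely, and the unedited allele controls for growth on gelatin and general shifts in cell state. The parental profile covers any pre-existing difference between the two haplotypes. I would therefore believe that the insertion advances replication. Predicting reversal after deletion, however, assumes that the 300 bp are the active part of a 2.3-kb insert.

The remainder includes a strong PGK promoter driving a transcription unit in an otherwise silent, late domain. An active promoter recruits acetylation and opens chromatin, and this, together with transcription, can favour earlier firing of nearby origins. A moderate advance fits that mechanism well. Hygromycin selection would also have favoured clones with an active cassette, and all three carry it, so their agreement cannot separate marker from element.

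Silent Ptn might seem to exclude a transcriptional explanation, but the marker has its own promoter and polyA signal and can be expressed without producing any Ptn message. The cassette is short and could lose activity during expansion, which leaves some doubt, but PGK generally works well in embryonic stem cells, and nothing in your plan removes it.

Could CTCF be responsible anyway? It might alter contacts or shield part of the domain from its late-replicating surroundings. Yet replication timing is largely independent of CTCF, and an insulating site supplies no obvious signal for early firing. The promoter is the stronger candidate, and your precise deletion would leave it in place.

Predict that the deletion clones will stay earlier than parental, at about the same timing as the insertion clones. The initial shift shows an effect of the whole insert, probably from the PGK marker. I am moderately confident, though that cause is unproven. Before building the final figure around the insulator, remove the marker and profile clones carrying the element alone.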